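Can a method create its own findings? Aryl azides are used as selective partners for alkynes, yet at millimolar levels one can bond to a highly reactive protein cysteine. The mass spectrum then contains a species produced by a supposedly idle reagent.

Likewise, PCR of unspliced plant bZIP60 template can yield a little product of the spliced size, probably because the enzyme miscopies a double hairpin. The assay suggests splicing where none occurred. The chemistries differ, but each procedure generates an unplanned form.

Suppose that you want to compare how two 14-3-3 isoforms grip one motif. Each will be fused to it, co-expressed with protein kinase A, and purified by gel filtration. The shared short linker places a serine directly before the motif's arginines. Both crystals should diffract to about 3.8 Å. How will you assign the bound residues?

Match the parts first.

| Part | Azide | PCR | Fusion |
|---|---|---|---|
| Active agent | Azide | Polymerase | Kinase |
| Susceptible feature | Cysteine | Probably a hairpin | Linker serine |
| Extra form | Adduct | Spliced-size product | Phosphorylated linker |

If one crystal held the extra form, you could mistake different ligands for a difference between isoforms. Intact mass reveals the adduct, but here it only counts phosphates and cannot show which serine is modified or bound, so use connectivity.

Protein kinase A can apparently phosphorylate a linker serine with arginines downstream, and 14-3-3 can bind it in reverse, though evidence is limited. For each groove, trace from the conserved C-terminal tryptophan, including symmetry mates, and count residues to the phosphate. Build feasible sites in both directions, refine identically, and compare omit density. Report a tie as ambiguous, and remake both fusions with linkers containing no serine or threonine.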